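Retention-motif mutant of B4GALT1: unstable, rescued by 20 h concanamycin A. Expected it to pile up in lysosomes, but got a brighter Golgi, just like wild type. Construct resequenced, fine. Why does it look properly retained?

Most likely the concanamycin is holding it there. Like bafilomycin, it inhibits the V-ATPase, which acidifies the Golgi as well as lysosomes, and prolonged inhibition appears to impair Golgi exit, to a degree that varies between cell lines. A poorly retained mutant can therefore be stabilised before it ever reaches a lysosome, so this image doesn't show that retention is intact.

Repeat with inhibitors that leave pH alone. Use 100 µM leupeptin plus 10 µg/ml each of E64d and pepstatin A for 24 hours, with wild type and mutant side by side, and include vehicle and concanamycin controls. Co-stain for LAMP1 and a trans-Golgi marker. If the mutant now builds up in lysosomes more than wild type does, you have your answer. For a luminal fluorescent tag, mCherry survives lysosomal conditions much better than GFP.

Staining can miss a digested epitope, so also isolate lysosomes from untreated and protease-inhibited cells, without concanamycin. Blot the uncut membrane for full-length protein and fragments, normalised to LAMP1. A cytosolic tag can reveal stubs left by luminal digestion. You need both sets because digestion can leave very little in untreated lysosomes, and even a negative in both doesn't exclude delivery.

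If that doesn't settle it, consider these possibilities:

- The bright patch may include endosomes and lysosomes clustered around the Golgi. Give 10 µM nocodazole for the last two to three hours and see whether the mutant follows the scattered ministacks or LAMP1.
- The mutant may normally be lost by shedding, which concanamycin could also reduce. B4GALT1 has a soluble cleaved form, so blot concentrated serum-free medium with a luminal antibody, particularly if protease inhibitors give no rescue.
- The mutation may weaken retention only modestly, since the transmembrane domain, cytosolic tail and oligomerisation all contribute. Steady-state images can hide a faster leak, so compare loss of Golgi signal over a cycloheximide chase of up to eight hours, at similar starting expression.

You can also wash out the drug and watch for the mutant to leave, but concanamycin reverses poorly, so a negative result would mean little. If you need a direct measure of retention, use RUSH or photoconvert the Golgi pool and compare how quickly mutant and wild type leave without any inhibitor.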